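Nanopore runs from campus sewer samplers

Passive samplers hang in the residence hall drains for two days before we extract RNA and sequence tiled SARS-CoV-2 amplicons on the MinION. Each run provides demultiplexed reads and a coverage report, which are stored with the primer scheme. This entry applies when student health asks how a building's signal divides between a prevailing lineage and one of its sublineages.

The customary analysis fits one barcode per lineage, which can trade abundance between relatives when circulating genomes have gained each other's mutations. The fault lies in the references, so it survives longer runs, better basecalling and bootstrapping.

1. Download the full, labeled mutation-annotated tree for the collection period, with ancestral nodes, so that realistic genomes are available as candidates.
2. Mask bases below Phred 20, because miscalls mislead read placement.
3. Run WEPP with the reads, tree, primers and reference. It selects haplotypes from the tree and fits their proportions, letting extra mutations be explained by genomes that actually carry them. This is the essential change.
4. Add up haplotypes in nonoverlapping lineage groups, including aliased descendants, so that each counts once.
5. Combine groups if they contain haplotypes differing only at uncovered sites, because the reads cannot settle that split.
6. Simulate known mixtures of real genomes with nanopore errors, and analyze them both ways. An advantage on real nanopore wastewater is not established, so check recovery of your split before reporting it.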